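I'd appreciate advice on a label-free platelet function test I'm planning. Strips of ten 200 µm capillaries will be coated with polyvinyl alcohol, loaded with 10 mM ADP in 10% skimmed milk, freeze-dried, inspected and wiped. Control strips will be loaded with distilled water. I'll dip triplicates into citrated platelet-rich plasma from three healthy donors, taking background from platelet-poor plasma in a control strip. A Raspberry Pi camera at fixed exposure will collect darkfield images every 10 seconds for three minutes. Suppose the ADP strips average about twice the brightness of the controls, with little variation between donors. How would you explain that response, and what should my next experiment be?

Darkfield brightness measures scattered light, whatever its source, and your strips differ in milk as well as ADP. Casein micelles scatter strongly, and plasma filling the capillary will reconstitute the dried deposit to something approaching ordinary skimmed milk. Undissolved residue would scatter too, and wiping only cleans the outside. That could easily double the signal, and your background measurement cannot correct it because that strip contains no milk.

The similarity between donors would fit a fixed dose of scatterer, although saturating ADP could also give uniform responses. Aggregation may be occurring, but it need not increase average brightness, since gathering platelets into clumps clears the plasma between them.

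The likeliest explanation is therefore the milk, and this result would not demonstrate platelet function. Next, compare milk-plus-ADP strips with identically dried milk-only strips, each in platelet-rich and platelet-poor plasma. Include platelet-rich plasma treated with a GPIIb/IIIa blocker such as tirofiban. Count as aggregation only a change that develops over time, requires both ADP and platelets, and disappears with the blocker.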